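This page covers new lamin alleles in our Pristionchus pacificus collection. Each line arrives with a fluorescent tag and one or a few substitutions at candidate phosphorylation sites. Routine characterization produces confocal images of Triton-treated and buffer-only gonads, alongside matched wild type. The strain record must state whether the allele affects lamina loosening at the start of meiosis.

1. Always score buffer-only gonads as a main assay, because partly defective lamin can still extract normally.
2. Measure single mid-nuclear planes, since projections blend compartments.
3. Divide background-corrected mean rim intensity by background-corrected mean interior intensity to capture redistribution.
4. Divide each gonad's early meiotic average by its mitotic average, giving one value per replicate.
5. Confirm that wild type falls below 1, because support comes only from limited C. elegans work.
6. Record values reliably nearer 1 than wild type as impaired redistribution, since normal extraction cannot clear an allele.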